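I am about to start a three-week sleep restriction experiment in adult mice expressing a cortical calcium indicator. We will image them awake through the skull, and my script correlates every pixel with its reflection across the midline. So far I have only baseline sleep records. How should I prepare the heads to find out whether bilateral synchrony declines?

Put NOA61 optical adhesive on clean, dry skull, add a coverslip, and fill from its edges. Remove every bubble under magnification, and only then harden it with UV, with the eyes shielded. That chance to make corrections is the advantage. Self-setting cyanoacrylate and methacrylate often leave lasting blind patches, and each hidden pixel makes its reflection unusable too.

Leave out pretreatment, as EDTA adds no measurable vessel detail and urea/detergent windows generally deteriorate within weeks. Not every lab sees the same benefit, so inspect yours for patches and haze at surgery and weekly.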